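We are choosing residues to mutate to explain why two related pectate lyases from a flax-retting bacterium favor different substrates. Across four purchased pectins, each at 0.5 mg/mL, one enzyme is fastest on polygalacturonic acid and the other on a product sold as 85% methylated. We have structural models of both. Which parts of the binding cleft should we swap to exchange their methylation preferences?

Rates like these come from separately manufactured pectins, whose processing changes chain length as well as methylation. Length can be the stronger predictor, so your mutations might target a nonexistent preference.

Before swapping anything, measure methylation and run size-exclusion chromatography. Retest both enzymes on size-matched pectins, or use about fifteen products and model size alongside methylation and its square. Then determine Km and Vmax/Km over 0.01–2 mg/mL on equally long pectins near 0, 55 and 80% methylation. Because methylation often chiefly changes Km, rankings can reverse with concentration. Design mutants around whatever difference survives.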